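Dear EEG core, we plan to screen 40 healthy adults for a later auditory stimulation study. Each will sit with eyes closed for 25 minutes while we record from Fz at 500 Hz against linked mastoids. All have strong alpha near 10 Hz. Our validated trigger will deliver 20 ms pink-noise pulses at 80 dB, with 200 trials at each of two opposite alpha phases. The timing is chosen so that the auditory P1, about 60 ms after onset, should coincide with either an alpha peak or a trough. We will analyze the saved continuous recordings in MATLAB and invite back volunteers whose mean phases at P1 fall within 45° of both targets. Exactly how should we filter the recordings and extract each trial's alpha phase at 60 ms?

My first thought is a zero-phase 8 to 12 Hz filter followed by a Hilbert transform, read at 60 ms. Strong alpha should make phase measurable, and the validated trigger makes timing errors unlikely. Sampling is ample too, at 360 × 10 / 500 = 7.2° per sample.

But what would that phase represent? An 80 dB pulse evokes a response at Fz with energy in the alpha band, and a zero-phase filter spreads P1, N1 and P2 backward and forward in time. I would be measuring ongoing alpha plus that response. This could pull both conditions toward one angle, making one look accurate and the other wrong. Well-targeted volunteers might then fail simply for having large auditory responses, and averaging 200 trials would not remove the bias.

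A causal filter would exclude later components but add delay. Subtracting the average response assumes it is identical at both phases, which I can't take for granted. I would therefore estimate the phase that alpha was heading toward, using only prestimulus samples.

From the unfiltered recording, I would cut the second ending just before each sound onset and detrend it. I would apply an 8 to 12 Hz, order-128 FIR filter using fir1 and filtfilt to that segment alone, then discard 64 samples at each end, or 64 / 500 = 128 ms. Next I would fit an order-30 autoregressive model with aryule, forecast to 300 ms after onset, and take angle(hilbert(x)) at 60 ms, where 0° is a peak and 180° a trough. Volunteers qualify if each condition's circular mean lies within 45° of its target.

My one precaution would be to run the same forecast on stimulus-free stretches from each person and compare it with the directly measured phase, since forecasting could introduce its own bias. With strong alpha, I am fairly confident the means will be reliable and expect most volunteers to pass, although single trials will scatter.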